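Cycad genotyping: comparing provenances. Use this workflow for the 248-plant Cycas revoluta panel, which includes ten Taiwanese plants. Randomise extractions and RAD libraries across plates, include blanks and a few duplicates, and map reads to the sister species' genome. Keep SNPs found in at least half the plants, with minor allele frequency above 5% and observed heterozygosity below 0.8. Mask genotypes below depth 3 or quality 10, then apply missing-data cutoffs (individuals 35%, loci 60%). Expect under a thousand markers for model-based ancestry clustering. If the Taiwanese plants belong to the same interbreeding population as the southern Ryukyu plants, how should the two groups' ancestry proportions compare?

I start by asking what, apart from ancestry, could differ between the Taiwanese and southern Ryukyu plants. Plates and libraries are randomised, so those errors should be shared. The sister-species reference will lose some divergent reads, but if the groups form one population, they are equally distant from it and that bias should cancel.

Missing data need more thought, because randomisation would not cancel poorer leaf preservation at one site. A plant can lack 35% of its genotypes, and at depth 3 a true heterozygote shows only one allele about a quarter of the time. Could the Taiwanese plants separate for that reason? Model-based clustering generally skips missing calls, so gaps mainly make estimates less precise. Even with, say, 800 markers, the worst retained plant keeps over 500. Missed heterozygotes also fall towards either allele, with no direction peculiar to Taiwan. A false cluster would need the ten plants to share consistent errors at many loci, and gaps from restriction-site mutations should be equally common in both groups if they interbreed freely. I think that is unlikely, and comparing ancestry with depth and missingness, alongside the duplicates, would reveal it.

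So I expect the two groups to have about the same ancestry proportions, with the same dominant component or a similar mixture, and overlapping individual values. At well-supported numbers of clusters, the Taiwanese plants should have no component of their own. A strong, reproducible Taiwanese component unrelated to data quality or close kinship would count against their being one population.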